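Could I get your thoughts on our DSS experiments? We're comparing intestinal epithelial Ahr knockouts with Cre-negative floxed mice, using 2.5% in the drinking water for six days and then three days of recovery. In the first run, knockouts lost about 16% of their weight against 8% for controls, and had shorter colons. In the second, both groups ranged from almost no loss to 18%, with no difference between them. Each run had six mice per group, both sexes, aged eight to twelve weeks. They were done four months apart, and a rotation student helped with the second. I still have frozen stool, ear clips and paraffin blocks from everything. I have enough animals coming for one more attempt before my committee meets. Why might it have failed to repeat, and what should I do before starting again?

My best bet is uneven DSS exposure or cage effects in the second run, since even your controls varied widely. Six mice of mixed sex also leaves you underpowered, so the first run may have overestimated the effect, although its direction fits the Ahr literature.

First, plot each mouse by cage, sex and starting weight. Clustering by cage suggests bottles or microbiota, while greater loss in males suggests sex. Ask the student how the DSS was prepared and changed, and compare lots. Next, regenotype the ear clips, including the deleted allele, because mix-ups or germline recombination could blur the groups. Have the blocks scored blind, since little injury in mice that kept their weight would support underdosing. Check for a chow change too, as diet supplies Ahr ligands. Sequence the stool only if cage or run differences remain unexplained.

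Before committing the cohort, pilot one lot of 36 to 50 kDa DSS at 2%, 2.5% and 3% in spare floxed mice, aiming for 5 to 10% loss. Then use 10 to 12 littermates per genotype, closely age matched and cohoused across several cages, either of one sex or balanced. Replace DSS every two days, record intake and have one blinded person weigh daily.

Choose your primary endpoint beforehand, and show your committee all three runs, analyzed with run as a factor.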